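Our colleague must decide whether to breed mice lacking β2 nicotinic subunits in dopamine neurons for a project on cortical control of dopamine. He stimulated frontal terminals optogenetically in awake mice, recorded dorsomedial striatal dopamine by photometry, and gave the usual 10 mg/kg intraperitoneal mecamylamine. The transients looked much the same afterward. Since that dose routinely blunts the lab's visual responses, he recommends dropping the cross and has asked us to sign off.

Infuse mecamylamine at the recording site before canceling the cross. Systemic dosing can blunt visual responses yet spare terminal-evoked dopamine that local delivery would cut by roughly 60%, so his result cannot settle the breeding decision.

He needs added infusion access or new mice with optofluid cannulas, which combine fiber and drug channel. He should record before and after a ten-minute infusion of 2 µg/µL at 0.06 µL/min, then compare the fraction remaining against saline within mice. A clearly greater loss with drug would favor keeping the cross.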